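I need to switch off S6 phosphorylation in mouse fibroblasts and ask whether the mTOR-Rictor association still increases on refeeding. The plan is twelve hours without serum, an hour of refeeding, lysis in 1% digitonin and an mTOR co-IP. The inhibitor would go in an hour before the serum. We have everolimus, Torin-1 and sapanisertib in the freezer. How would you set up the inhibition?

Whenever you block an enzyme and then measure its partners, the inhibitor has two possible effects: it stops catalysis, and its binding may alter what stays attached during extraction. A drug's signalling profile tells you only about the first.

Everolimus looks the natural choice because it spares phospho-AKT S473. But two hours at 40 nM lowers both Rictor and Raptor in mTOR precipitates from cells treated like yours, even with that phosphorylation intact. You could conclude that the Rictor increase requires mTORC1 signalling when you had seen an effect peculiar to the drug. The mechanism is unknown, although strong losses seem to go with FKBP12 recruitment.

I'd use sapanisertib, at the lowest dose that suppresses substrate phosphorylation. It will lower phospho-AKT too, but it doesn't reduce these associations, whereas Torin-1 weakly does. Run starved, refed vehicle and refed drug samples in four or more matched replicates. Measure Rictor and Raptor per precipitated mTOR, with phospho-S6 and phospho-AKT alongside. If you add an everolimus arm, expect both partners to fall below vehicle, and don't attribute that to kinase inhibition alone unless sapanisertib reproduces it.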